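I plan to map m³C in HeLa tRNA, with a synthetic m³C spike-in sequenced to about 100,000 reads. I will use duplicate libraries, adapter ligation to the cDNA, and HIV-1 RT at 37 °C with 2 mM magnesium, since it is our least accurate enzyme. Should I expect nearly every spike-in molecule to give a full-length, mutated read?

Sampling noise is the common worry, but it will be negligible at that depth.

Your forecast treats sloppiness as a measure of the ability to pass a barrier. These are separate properties, so the leader in one may trail in the other.

Under your conditions, expect some HIV-1 RT products to end at or beside m³C. Your yield of mutated full-length reads will fall short, and you might accept that as the best any enzyme can do.

ProtoScript II, for all its M-MuLV parentage, stops less at m³C and mutates slightly more. The cause is unknown, and another sequence or more magnesium for HIV-1 RT might alter the ranking. Begin with ProtoScript II in its own buffer with 1 mM dNTPs and 10 mM DTT for an hour at 42 °C, adding 16 hours at 35 °C for tRNA. Judge it by mutated read-through reads divided by all spike-in reads reaching the site, stops included.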